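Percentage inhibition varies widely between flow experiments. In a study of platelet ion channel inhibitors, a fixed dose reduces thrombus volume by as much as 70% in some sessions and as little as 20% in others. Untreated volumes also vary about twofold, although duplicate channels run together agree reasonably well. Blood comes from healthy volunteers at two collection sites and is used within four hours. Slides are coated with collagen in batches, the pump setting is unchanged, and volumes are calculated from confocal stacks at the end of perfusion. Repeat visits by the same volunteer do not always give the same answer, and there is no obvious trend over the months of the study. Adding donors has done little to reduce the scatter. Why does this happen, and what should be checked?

My best bet is that the blood's age and handling differ between sessions, with collagen coating a close second. Agreeing duplicates and disagreeing repeat visits point to something shared within a session, which explains why adding donors hasn't helped.

Four hours is a wide window. Platelet responsiveness drifts, and released nucleotides desensitise channels such as P2X1, so an inhibitor may have little left to block. Transport from two sites adds differences in temperature and agitation. Standardise the tubes, fill volume and anticoagulant, discard the first few millilitres, and run within a narrow window, such as 30 to 90 minutes. Hirudin or PPACK preserves physiological calcium, whereas citrate needs consistent recalcification.

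Collagen matters because a dense coating can override partial inhibition. Use one lot of fibrillar collagen, mixed well and never frozen, at a fixed concentration (typically 100 µg/mL), coating time and slide age.

A dose on the steep part of the curve magnifies both problems, as do small dosing errors. Use single-use aliquots, low-binding tubes for peptides and a timed preincubation, and check a three- to fivefold higher dose if selectivity allows. Also record haematocrit, platelet count and recent aspirin or NSAID use, which can change between visits.

The quickest check uses existing data. Plot log(treated/control) against time since draw, site, coating batch and run order, and reanalyse a few extreme sessions blind with one thresholding rule, checking that stacks include the thrombus tops. Then test a single donation at one and four hours on two coating batches, with vehicle and inhibitor side by side, and repeat in three donors. A change with time implicates the blood, and a change with batch implicates the surface.

If neither explains it, include a reference inhibitor such as submaximal cangrelor in each session. Scatter in both drugs suggests the assay, while scatter in yours alone suggests dosing or real variation in the target. Either way, analyse paired log volumes with session and donor as random effects.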